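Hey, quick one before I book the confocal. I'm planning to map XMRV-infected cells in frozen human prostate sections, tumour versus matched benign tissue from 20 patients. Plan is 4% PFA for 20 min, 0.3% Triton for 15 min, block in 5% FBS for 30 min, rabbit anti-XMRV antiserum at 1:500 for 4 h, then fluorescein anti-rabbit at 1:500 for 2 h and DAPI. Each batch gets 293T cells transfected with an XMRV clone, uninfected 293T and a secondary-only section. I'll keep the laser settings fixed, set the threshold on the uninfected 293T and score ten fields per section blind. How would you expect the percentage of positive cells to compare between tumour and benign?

Let's look at what our threshold assumes. Cultured 293T cells are thin, uniform and dim, and the transfected ones make abundant antigen. Carrying their cutoff over to prostate assumes that uninfected tissue is equally dark and offers the antiserum nothing extra to bind.

Older prostate contains lipofuscin, collagen, elastin and corpora amylacea, all of which fluoresce in the fluorescein channel. They need only outshine uninfected 293T to score, which is very likely. Their abundance also differs between benign glands and tumour, so patient matching won't cancel them. Our secondary-only section will reveal this background, but it isn't setting the threshold.

Then we have the antiserum. If it was raised against virions grown in human cells, it may recognise host proteins carried in those particles. Prostate epithelium, stroma and leukocytes express many proteins that 293T lacks, and neither negative control tests for binding to those. Even 1% false positives would swamp the true signal, because XMRV is a laboratory recombinant that arose during xenograft passage in mice, with no established natural human infection.

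So we should expect essentially zero infected cells in both tissues, while the protocol will probably report positives in both. The apparent difference could go either way: pigment-rich benign glands may score higher, or cross-reactive tumour cells may. Its direction needs a test, and it would not measure infection.

Before booking the full run, let's pilot adjacent sections unstained, with preimmune serum, and with antiserum absorbed against uninfected prostate cell lysate, checking that it still stains transfected 293T. We should switch to a far-red secondary, quench or spectrally separate lipofuscin, and set thresholds on each tissue type. Any surviving cells need confirmation with an independent antibody and viral RNA in situ hybridisation before we call them infected.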